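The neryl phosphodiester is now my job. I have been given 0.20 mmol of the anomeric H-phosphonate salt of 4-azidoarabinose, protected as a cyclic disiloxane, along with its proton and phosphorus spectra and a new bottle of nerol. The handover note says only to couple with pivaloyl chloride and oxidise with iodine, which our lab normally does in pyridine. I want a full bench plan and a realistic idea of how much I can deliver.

The solvent is my most important decision. This sugar is reactive, and activation makes its anomeric phosphorus group easy to displace. Surrounded by pyridine, much of it could end up as the N-glycosyl pyridinium salt. I will use 2,6-lutidine, whose shielded nitrogen attacks carbon poorly. Either stage might be vulnerable, so pyridine stays out of the iodine too.

1. I will co-evaporate the salt with toluene and keep it under vacuum overnight.
2. I will dissolve it in 2 mL of dry lutidine, add 1.0 mmol of nerol and stir for ten minutes.
3. I will add 0.50 mmol of pivaloyl chloride dropwise at room temperature. Allylic alcohols can give pivaloyl by-products, which is why I am choosing ample alcohol, modest activator and little solvent.
4. I will monitor aliquots by ³¹P NMR, expecting roughly 22 hours. Once coupling finishes I must move on, or the disiloxane will open.
5. At 0 °C, I will add 0.30 mmol of iodine in 2 mL of 50:1 lutidine/water and stir for an hour.
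6. I will quench with thiosulfate in triethylammonium bicarbonate buffer and extract with chloroform.
7. I will purify on silica using 0–10% methanol in chloroform with 1% triethylamine, repeating if necessary, then wash with the buffer to obtain the triethylammonium salt.

In CDCl₃, I want a phosphorus signal around −2 ppm and an anomeric proton with a 6–7.5 Hz phosphorus coupling. Peaks around −5 and −9 ppm would indicate pivaloyl phosphonate and pivaloyl phosphate respectively. Gel filtration after deprotection can clear leftovers, and any disiloxane-opened diester is usable if desilylation comes next.

A simple primary alcohol would give about 40%. For a terpenol I should allow 25–45%, or 0.05–0.09 mmol. The evidence is narrow: the pyridinium salt is known for the axial anomer, lutidine's benefit is unquantified, and I cannot say whether a quick, cold pyridine reaction would work. I will promise a firm amount only after weighing my product.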